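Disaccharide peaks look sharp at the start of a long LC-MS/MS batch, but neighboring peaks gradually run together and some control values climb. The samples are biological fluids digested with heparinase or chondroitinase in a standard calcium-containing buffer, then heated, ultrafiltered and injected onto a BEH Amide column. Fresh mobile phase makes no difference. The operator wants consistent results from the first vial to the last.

Check whether the workup includes EDTA. It is easily dropped as a redundant stop reagent, yet it also protects the column. Calcium is the presumed culprit, even near 0.1 mM, and neither heat nor ultrafiltration removes it. A replacement column would face the same exposure.

Prepare fresh samples, calibrators and blanks alike, with internal standard present:

1. Estimate the calcium load by multiplying the specimen's concentration by its fraction of the digest volume and adding the buffer's contribution. Make sure EDTA will exceed this plus magnesium.
2. Let digestion finish, since early chelation deprives the enzymes of calcium.
3. Add EDTA to 2.5 mM. The required volume is 2.5 × digest volume / (stock mM − 2.5), so 200 µL takes 10.5 µL of 50 mM stock.
4. Incubate under seal at 95 °C for 10 minutes.
5. Pellet the precipitate at around 3,400 × g for 5 minutes.
6. Filter the liquid through 30 kDa regenerated cellulose at the same settings.
7. Transfer it to glass inserts with a matching volume of acetonitrile.

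Do not substitute polyethersulfone or polypropylene filter plates, which can produce strong PEG-like signals across roughly m/z 400–1,800. Test filters first with water and acetonitrile, looking for repeats every 44 Da.

Before restarting on a new column, run processed matrix pool until separation is steady. Allow a few dozen injections for fast gradients, while isocratic methods may need few. Log a pooled control's retention, width and isomer resolution thereafter.

Low ng/mL quantification remains feasible with EDTA. If sensitivity suffers, compare treated and untreated aliquots on a spare column, then route EDTA to waste or reduce it without losing the excess.

This remedy comes from a single laboratory and has not been optimized, so use your control log to confirm it. Matrices other than cerebrospinal fluid need separate validation. Its value for other stationary phases or calcium-free workups is unknown.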